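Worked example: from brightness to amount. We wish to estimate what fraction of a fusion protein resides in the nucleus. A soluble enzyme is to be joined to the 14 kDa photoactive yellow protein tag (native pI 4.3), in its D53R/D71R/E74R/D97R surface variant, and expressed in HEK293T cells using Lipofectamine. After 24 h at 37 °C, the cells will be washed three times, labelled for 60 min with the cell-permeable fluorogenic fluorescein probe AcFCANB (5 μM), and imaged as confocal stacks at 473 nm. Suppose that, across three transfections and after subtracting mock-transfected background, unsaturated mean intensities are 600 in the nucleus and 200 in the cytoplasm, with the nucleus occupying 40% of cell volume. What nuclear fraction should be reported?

Report about 67% nuclear. Amount is proportional to mean intensity multiplied by volume, so the nucleus contributes 600 × 0.40 = 240 and the cytoplasm 200 × 0.60 = 120. The fraction is 240/360.

Might the added arginines make the fusion aggregate or stick in the nucleus? That would usually require a strongly positive surface. Replacing four acidic residues adds eight charge units, but the tag starts acidic and ends up roughly neutral, far from a supercharged protein, so substantial distortion is unlikely. The quantity sought is also the distribution of this fusion itself. It is three times as concentrated in the nucleus, which holds two-thirds of the total.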